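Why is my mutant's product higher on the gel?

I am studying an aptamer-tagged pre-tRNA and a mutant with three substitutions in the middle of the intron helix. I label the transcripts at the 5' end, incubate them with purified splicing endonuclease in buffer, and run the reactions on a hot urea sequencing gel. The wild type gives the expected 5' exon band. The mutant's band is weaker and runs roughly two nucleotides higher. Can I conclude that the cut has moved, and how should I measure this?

Yes, a moved cut is the natural reading, and you can map it on the gel.

Shifts become misleading when the band is an intron circle. Circles can hold structure in urea, so internal substitutions may slow them even when the junction is unchanged. Those cases need junction sequencing before anyone suggests altered cleavage.

Your label, however, is on the 5' end, so the product you see is the linear exon fragment. If the cut were unchanged, that fragment would contain none of your substitutions and would be the very same molecule in both reactions. It would have no reason to run differently. Go ahead with ordinary mapping.

1. Work out the expected fragment length from the labeled end to the normal 5' splice site.
2. Prepare a partial alkaline hydrolysis ladder and a denaturing RNase T1 digest from each labeled precursor. The first gives single-nucleotide steps, and the second locates the guanosines.
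3. Heat the samples in formamide loading buffer and run each reaction beside its own ladders. Include a lane without enzyme to identify background breakage.
4. Count along the ladder from an assigned guanosine to the product. Its position identifies the last nucleotide before the cut.
5. Measure efficiency separately. Subtract background, then divide the 5' exon signal by the summed signal of the precursor and all labeled products in that lane. Use matched enzyme and substrate concentrations, take several time points, and repeat with independent reactions. Check that total lane signal stays steady, since degradation would distort the fraction.

You do not need an aptamer brightness control, because your signal comes from the end label. Report the mapped position and the cleaved fraction as separate findings. This maps the 5' cut, so repeat with a 3' label if you also want to follow the other exon.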